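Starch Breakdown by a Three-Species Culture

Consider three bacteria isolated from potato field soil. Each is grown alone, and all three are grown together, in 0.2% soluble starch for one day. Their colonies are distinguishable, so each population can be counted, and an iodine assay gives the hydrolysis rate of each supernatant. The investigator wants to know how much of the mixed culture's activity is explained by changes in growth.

The customary calculation weights each species' per-cell activity by its abundance in the mixture, but this fails when accumulated enzyme saturates with density. It exaggerates species that expand and undervalues those that shrink, creating apparent interactions in both directions.

First verify that supernatant rates are additive. Then culture each species separately to a series of final densities, covering its pure and mixed counts without changing the starch or incubation time. Fit V(n) = un/(K + n), in which u is the limiting activity and K is the half-saturation density. Under this curve, the customary estimate is (K + n_mix)/(K + n_alone) times the correct contribution. Saturation is documented in few systems, so always compare a proportional fit.

Next, total the curves at mixed densities to obtain P and at pure densities to obtain S. Check S against the summed monoculture measurements, a benchmark that may predict as well as P does. The curves are valuable because they separate the growth effect, P − S, from the apparent secretion change, observed activity minus P. Report both with propagated errors, since they may oppose each other.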